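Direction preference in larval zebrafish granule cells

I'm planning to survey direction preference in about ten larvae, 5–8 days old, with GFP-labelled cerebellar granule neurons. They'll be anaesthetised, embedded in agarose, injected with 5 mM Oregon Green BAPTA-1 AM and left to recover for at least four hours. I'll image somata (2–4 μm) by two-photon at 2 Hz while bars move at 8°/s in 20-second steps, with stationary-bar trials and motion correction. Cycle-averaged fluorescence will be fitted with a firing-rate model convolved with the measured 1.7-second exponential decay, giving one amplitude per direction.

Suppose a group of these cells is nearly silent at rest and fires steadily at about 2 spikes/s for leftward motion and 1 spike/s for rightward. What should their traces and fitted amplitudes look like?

Let's start with the spikes. With a 1.7-second decay, fluorescence reflects about 3.4 spikes' worth of calcium during leftward motion and 1.7 during rightward. Our 20-second steps easily reach those levels, and 2 Hz sampling follows the rise.

What else do our labels do? GFP emits in the same band as Oregon Green, so it adds steady background. If it matched the dye's resting brightness, it would halve ΔF/F. But it scales both directions equally within a cell, so we lose sensitivity while keeping the ratio.

The dye also buffers calcium and can saturate. Buffering is already reflected in our measured decay. Erasing the preference would require near saturation at 1 spike/s, whereas mild compression is much likelier at these rates. Lingering anaesthetic or injection solvent could suppress activity, but we allow four hours' recovery and have stipulated the firing.

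So we expect a low baseline with stationary bars and brightening in both directions, reaching about 95% of plateau in five seconds and decaying over a similar time when firing stops. Single trials may look bumpy, but cycle averages will be smoother. Both fitted amplitudes should be positive, with leftward roughly twice rightward, or slightly less.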